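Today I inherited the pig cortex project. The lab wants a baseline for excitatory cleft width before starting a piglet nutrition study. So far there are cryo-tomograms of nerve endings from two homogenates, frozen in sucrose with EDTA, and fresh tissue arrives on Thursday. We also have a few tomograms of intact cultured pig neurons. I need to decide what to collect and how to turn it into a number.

Cleft spacing in an isolated ending can depend on what remains of the receiving cell. If a closed compartment remains, I expect about 32 nm, close to the intact 31. If only an open piece of membrane remains, I should allow for about 40 nm, with more variation than in whole cells. The postsynaptic density can look fine either way, so picking attractive junctions and averaging them will not protect me.

My main job therefore comes before measuring. I will track each postsynaptic outline slice by slice and record it as sealed, open or uncertain, without forcing doubtful cases.

On Thursday I will homogenize, spin for 10 minutes at 800 g and put the supernatant on grids. That keeps both forms together, so animal age, buffer and imaging cannot explain a difference between them.

I will measure between facing surfaces everywhere, as bilayer centers would add 4–5 nm, and keep a separate column for each class. With a proportion f open, the overall mean would be near 32 + 8f nm. Moving from one quarter to three quarters open would add 4 nm, which someone could later blame on diet.

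For each homogenate I will take the open mean minus the sealed mean and look for a repeatable offset. Then I will test the sealed endings against our intact neurons. If they match, they can supply the baseline. If neither class matches, I need to look into the solutions, the tissue source and my measurement settings. The open endings, being thinner and less crowded, can go toward receptor work.

My expected figures rest on sparse rat evidence, so I trust their order more than their size, and I cannot extend them to inhibitory contacts. Pig tissue might show no offset, and neither might purified endings returned to saline. My paired comparison will tell me.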